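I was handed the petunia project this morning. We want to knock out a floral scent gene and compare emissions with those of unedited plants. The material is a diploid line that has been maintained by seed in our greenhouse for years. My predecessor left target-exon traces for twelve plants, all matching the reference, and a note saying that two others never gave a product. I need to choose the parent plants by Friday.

What do twelve clean traces establish? Each plant has at least one normal target. A chromosome lacking a primer site would be invisible, and its homozygous descendants could put ready-made knockouts among my controls. The two blanks might be exactly that, so I will repeat them alongside a neighboring exon and an unlinked control.

Either way, I need two intact copies in each parent. I will validate a digital PCR assay against a single-copy nuclear gene, keep normally sequenced plants with ratios near 1, and exclude those near 0.5.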